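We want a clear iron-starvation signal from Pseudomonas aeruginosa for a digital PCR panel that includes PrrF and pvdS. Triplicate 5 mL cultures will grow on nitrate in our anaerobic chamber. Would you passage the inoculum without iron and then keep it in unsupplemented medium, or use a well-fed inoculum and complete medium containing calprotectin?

The first option exhausts a supply that cells draw on for everything else, including changing their gene expression. Past a certain point, scarcity may disable the very reaction you hope to provoke. In your chamber, energy comes from iron-hungry nitrate respiration, so pre-starved cells would probably be badly placed to respond, and your panel would understate their capacity.

Even simple omission can leave these cultures barely growing and low in iron, with almost no rise in PrrF or pvdS. Looking starved is no proof of responding. Calprotectin, which binds Fe(II), can induce both strongly while growth continues, so choose that.

Inoculate at OD600 0.05 into medium with 5 µM Fe(II) and 1 mM calcium, add 10 µM protein or matching buffer, and collect after eight hours at 37°C. This hasn't held in every lab, so confirm on one pair that PrrF and viable counts both rise.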